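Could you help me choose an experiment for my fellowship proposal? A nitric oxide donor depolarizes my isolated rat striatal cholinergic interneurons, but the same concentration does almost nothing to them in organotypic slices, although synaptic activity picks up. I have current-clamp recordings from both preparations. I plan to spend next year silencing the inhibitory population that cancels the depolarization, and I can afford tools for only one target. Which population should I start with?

Before buying anything, find out whether there is a depolarization being canceled. The striatum contains interneurons that make nitric oxide (NO), which can reach your cells without a synaptic connection. If they already supply a saturating amount, further NO will do little. Isolating the cells would remove that supply and reveal the response. Your extra synaptic events do not settle the matter, because mixed excitation and inhibition may produce no net shift.

I would proceed in this order.

First, confirm by staining that NO-producing cells survive near your recording sites.

Second, standardize the measurement. Keep one donor concentration throughout, read the voltage between spikes at 30 seconds and 3 minutes, and subtract the value before application.

Third, run the experiment that decides your proposal. Pretreat some slices with NO synthase inhibitors and sister slices with vehicle for equal times, then give the donor, which needs no enzyme. You could start with 1 mM L-NAME and 100 µM 7-nitroindazole for one to two hours. Those conditions come from sparse snail work in which saturation was only inferred, so vary the duration until any recovery stops growing. Your slices may release too little NO for this explanation to hold.

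Fourth, compare the two groups directly. Also check whether the inhibitors, and separately an NO scavenger, make the baseline more negative, as withdrawing a tonic depolarizing signal should.

Avoid using cadmium or low calcium as a shortcut. They can disturb both NO synthesis and calcium-activated potassium channels that may carry the response.

If the donor effect returns toward its size in isolated cells, build the proposal around tonic NO signaling. If it does not, check the completeness of enzyme inhibition, drug access and changes caused by isolation or culture. Then try GABA receptor antagonists. Should those uncover the depolarization, you will have a reason to invest in finding the inhibitory population.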